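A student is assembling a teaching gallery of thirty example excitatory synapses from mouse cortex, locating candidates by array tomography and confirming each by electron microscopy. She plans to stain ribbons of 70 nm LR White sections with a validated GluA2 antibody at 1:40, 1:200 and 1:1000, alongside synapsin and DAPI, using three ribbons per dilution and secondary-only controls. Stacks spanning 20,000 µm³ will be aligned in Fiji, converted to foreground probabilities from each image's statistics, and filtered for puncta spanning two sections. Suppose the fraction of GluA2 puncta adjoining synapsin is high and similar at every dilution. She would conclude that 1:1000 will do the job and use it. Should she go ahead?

Let's start with an antibody molecule landing on a 70 nm section. It can bind only the GluA2 epitopes exposed at the resin surface, and at 1:1000 fewer of those will be occupied by the end of the incubation. Receptor-rich synapses should stay visible, while small ones may fade or fail the two-section filter. Converting each image to probabilities from its own statistics could disguise that dimming. The fraction adjoining synapsin tells us how trustworthy the surviving puncta are, so it could remain high while many synapses go undetected.

Would that loss hurt her? Cortex holds roughly one synapse per cubic micrometre, most of them excitatory, so her volume should contain something like 15,000 to 20,000 candidates. Detecting even one in twenty would leave hundreds, and she needs thirty. They would probably favour large synapses, which would distort a census but suits a teaching gallery.

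We might also worry that puncta sit beside synapsin by chance in crowded neuropil. However, the antibody is validated, the secondary-only controls address stray secondary binding, and requiring two sections removes much of the speckle. Above all, each example is checked by electron microscopy, so a false candidate costs only some time.

Finally, the tissue has to come through embedding, staining and washing with recognisable structure. LR White gives softer membrane contrast than epoxy, but postsynaptic densities and vesicle clusters are usually identifiable, and she can pass over damaged examples. Diluting the antibody does nothing to worsen this.

She should go ahead as planned and use 1:1000 if the result is as supposed. There is a real risk of missing weakly labelled synapses, but I am confident that it does not threaten a gallery of thirty confirmed examples.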